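Dear student,

A flat optical density trace from bacteria in brown wood hydrolysate invites the verdict that nothing grew. Yet the cells can lighten the liquid while clouding it, and the two changes cancel. An uninoculated blank misses this entirely.

Similarly, brightening seen through a running mouse's cleared skull looks like neural calcium, but can occur with a calcium-insensitive protein, possibly as vessels constrict and absorb less light. Each sample alters the very channel used to measure it.

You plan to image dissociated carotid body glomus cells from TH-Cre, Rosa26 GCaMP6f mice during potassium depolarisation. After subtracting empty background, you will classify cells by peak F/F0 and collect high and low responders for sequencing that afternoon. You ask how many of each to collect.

Your classes depend on a reading that mixes target with sample. Autofluorescence is your equivalent of the broth's colour, though even when steady it can depress ratios by swelling a faint baseline. You might sequence groups distinguished mainly by reporter level.

Validate the classes before choosing numbers. In chromaffin cells, TH-Cre expression is patchy, and very dim cells give roughly sevenfold smaller F/F0 with normal kinetics, probably through autofluorescence. Glomus cells need their own check, so plot amplitude against resting brightness and compare timing. If low responders are dim but normally timed, suspect expression first, and collect only brightness-matched groups. Sox10-Cre evens out chromaffin labeling, but confirm coverage and exclude glia before using it here.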